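When a comparison changes, which side moved? Epithelial cells given a MEK inhibitor can pull less than controls in a nearly closed sheet, yet more than controls in a closed one. The treated cells hold steady. It is the untreated cells that relax, and nobody knows why.

In a pull-down, captured protein is often divided by the bait protein left on the beads. With stringent washes, binding can itself improve bait retention. A weakly binding mutant then gets a smaller denominator and a flattering score. The mechanisms differ, but both references vary when assumed constant.

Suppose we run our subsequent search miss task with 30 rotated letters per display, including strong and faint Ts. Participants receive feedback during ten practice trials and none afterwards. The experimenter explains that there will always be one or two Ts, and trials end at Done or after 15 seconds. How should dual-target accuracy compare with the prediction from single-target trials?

We too are treating a responsive quantity as fixed, so its movement will be booked as our effect. Single-target trials are our untreated cells or retained bait. After that explanation, an empty-handed participant searches on, while one with a find can stop. Expect dual-target accuracy to fall well short of prediction, partly because the prediction has risen. Brief practice feedback won't prevent this.

Guaranteeing a first target thus overstates subsequent search misses without making dual-target performance appreciably worse. Set the task up as follows.

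1. Say "You may find zero, one or two Ts", and remove guarantees from all spoken and written instructions.
2. Enable Done before any click, and add some empty displays so that the statement is honest.
3. Pilot the task. If lone faint Ts are missed mainly by timing out, revisit the wording and interface.
4. Multiply each person's two single-target hit rates and subtract their rate of finding both. Report all three rates with the exact instructions.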